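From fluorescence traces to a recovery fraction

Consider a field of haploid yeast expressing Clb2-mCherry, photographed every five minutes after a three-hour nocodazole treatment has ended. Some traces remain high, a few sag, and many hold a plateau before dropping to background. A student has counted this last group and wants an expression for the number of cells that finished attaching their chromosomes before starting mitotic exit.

Split the falling traces according to whether Mad2 is at kinetochores when the fall begins. This requires filming Mad2-GFP in the same cells, for the following reason.

Clb2 falls whenever APC/C turns on. That can follow the last attachment or precede it. Reattachment after washout is slow, and modelling suggests that each attachment weakens the remaining inhibition, making premature activation easier. Both routes produce a plateau and a drop.

If N cells degrade fully and a fraction s slip, then N(1 − s) satisfy the checkpoint. Using N overcounts by 1/(1 − s). With s around 0.6, a reasonable expectation for this treatment, the factor is 2.5.

To obtain your own s, take each cell's maximum from deconvolved, maximum-projected, Laplacian-of-Gaussian-filtered Mad2 images. Then s is the share of those N cells exceeding 1.1 times the highest G1 value at onset.

Premature exit also risks chromosome errors. If one marked chromosome missegregates with probability p, and all 16 behave alike and independently, 1 − (1 − p)^16 of cells have an error. A value near s supports the classification without proving that every slipping cell missegregates.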